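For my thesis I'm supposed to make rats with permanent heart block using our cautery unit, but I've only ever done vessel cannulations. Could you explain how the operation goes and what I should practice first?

You destroy the AV node or His bundle through the open chest. Under isoflurane, with analgesia, warming, ventilation and ECG, open the right chest and lift the right auricle to expose the fat pad beside the aortic root. Rest a polished, blunt tip about 0.8 mm across on the surface between pad and aorta and coagulate, starting around 20 W for five seconds. Inserted needles tend to stick and cause fatal bleeding on withdrawal. Confirm that AV dissociation persists for 15 to 30 minutes, reinflate the lungs and close. Recheck weekly, since conduction can return.

Practice tip placement on cadavers first, dissecting each heart, because burning the aorta is usually fatal and hard to avoid with a 2 mm tip. Find the lowest power that blanches 1 to 2 mm of tissue. Then learn intubation and do terminal procedures with your veterinarian or an experienced surgeon, under your approved protocol, before attempting recovery. Results vary between labs, so confirm survival and lasting block in a small pilot.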